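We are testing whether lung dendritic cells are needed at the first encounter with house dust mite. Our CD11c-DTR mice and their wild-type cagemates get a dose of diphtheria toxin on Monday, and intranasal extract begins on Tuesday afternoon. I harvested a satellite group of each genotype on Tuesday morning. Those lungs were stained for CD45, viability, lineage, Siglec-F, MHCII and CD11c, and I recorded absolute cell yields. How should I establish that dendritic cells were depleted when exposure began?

Go ahead with an ordinary comparison of total lung dendritic cell numbers. From live, single, lineage-negative leukocytes, exclude the Siglec-F-high alveolar macrophages and select MHCII+CD11c+ events. Multiply their fraction of live cells by each lung's live cell yield. Divide the transgenic mean by the cagemate mean and subtract the answer from one to obtain the proportion depleted.

The deciding detail is your Tuesday morning harvest. Those lungs had seen one toxin dose and no allergen. Broad counts become unreliable when dosing continues through established airway inflammation, where a gain in CD64+ inflammatory DCs can conceal the disappearance of cDC1s and cDC2s. Your satellite animals had no allergic response to supply that gain, so your existing stain answers the question.

Expect a clear reduction, and treat an unchanged total as a reason to investigate dosing or genotype. Report the value as depletion at the start of exposure. Give the alveolar macrophage counts alongside it, since these cells also express CD11c and their loss bears on your interpretation.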